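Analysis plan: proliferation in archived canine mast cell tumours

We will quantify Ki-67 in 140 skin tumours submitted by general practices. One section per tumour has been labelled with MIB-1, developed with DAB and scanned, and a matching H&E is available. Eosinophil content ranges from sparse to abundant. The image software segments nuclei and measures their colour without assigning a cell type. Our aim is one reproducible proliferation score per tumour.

The primary outcome will be strongly positive nuclei divided by tumour area in mm². Granulocytes often show faint nonspecific DAB, so in these mostly slow-cycling tumours, accepting any brown nucleus can raise the score. Total positive density would retain the same false positives.

1. Each tumour will be outlined without ulcers, adnexa, large vessels or lymphoid aggregates.
2. Inflammatory cells will be graded relative to tumour cells as negligible (under 1%), mild (1–10%) or marked (over 10%).
3. Mean DAB will be read at each nuclear centre, from 0 (darkest) to 255. Provisional classes are strong below 70, moderate 70–120, weak 120–170 and negative above 170.
4. Limits will be tuned on inflamed sections until the strong class excludes recognisable granulocytes but retains clearly labelled tumour nuclei.
5. Results will be checked against overlays and manual counts. Markedly inflamed cases will be flagged as unreliable, and summaries repeated without them.

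Percent positive and all class counts will be secondary outcomes, because some cycling tumour cells are pale. We will not claim tumour specificity without KIT/Ki-67 double labelling.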